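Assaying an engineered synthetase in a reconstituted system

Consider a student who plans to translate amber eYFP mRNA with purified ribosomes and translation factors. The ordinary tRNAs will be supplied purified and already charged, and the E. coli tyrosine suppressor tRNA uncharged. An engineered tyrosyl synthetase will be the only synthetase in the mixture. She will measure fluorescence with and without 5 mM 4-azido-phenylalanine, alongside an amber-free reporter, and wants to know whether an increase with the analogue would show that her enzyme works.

An increase with analogue demonstrates activity when the enzyme under test is the only route from free amino acid to charged suppressor tRNA. Crude extracts do not guarantee this. They bring their own enzymes, and an extract such as tobacco BY-2 lysate gives analogue-dependent readthrough with no synthetase added. In that setting, the enzyme must be judged against a reaction from which it alone is missing.

The student's mixture is defined, however, and contains just one synthetase. The suppressor starts out uncharged, and neither ribosomes nor translation factors can attach a free amino acid to it. Her planned comparison therefore answers the question without an additional control.

She should prepare replicate reactions with and without analogue, matching the solvent in each pair, and subtract a template-free blank from all readings. The difference within each pair, divided by the amber-free signal, expresses analogue-dependent suppression as a fraction of normal reporter output. If that difference is reproducibly positive, she should conclude that the engineered synthetase is charging the suppressor tRNA.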